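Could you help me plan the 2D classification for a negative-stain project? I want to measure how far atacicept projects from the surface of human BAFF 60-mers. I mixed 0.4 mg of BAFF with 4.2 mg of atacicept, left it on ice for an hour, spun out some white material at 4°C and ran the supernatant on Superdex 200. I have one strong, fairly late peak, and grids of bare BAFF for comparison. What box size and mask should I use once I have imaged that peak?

Most people would stain that peak and start picking, but it is probably free atacicept. The complex precipitates almost completely on ice, so your particles were likely in the white material. It looks irreversibly crosslinked, yet redissolves into intact, coated particles at room temperature.

Recover that pellet, or remake it, and dissolve it in room-temperature buffer. Repeat the chromatography with column, buffer and collector at room temperature. Keep the early peak off ice and confirm both proteins by SDS-PAGE. Then make grids, sizing your box and mask to enclose particles about 340 Å across.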